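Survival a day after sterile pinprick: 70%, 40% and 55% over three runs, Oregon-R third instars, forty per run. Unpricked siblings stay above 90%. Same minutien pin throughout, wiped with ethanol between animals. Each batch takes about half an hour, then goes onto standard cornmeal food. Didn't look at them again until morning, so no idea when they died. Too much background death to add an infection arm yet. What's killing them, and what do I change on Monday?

Most likely I'm pricking too deep and nicking the gut. In order of suspicion:

1. The wound is too deep or ragged. I'll check the pin for a hook, fit a fresh 0.1 mm one, and go in at a shallow angle on the posterior side, just through the cuticle.
2. Internal pressure is pushing gut or fat body out, which is common when early third instars are pricked in PBS. If I'm using a drop or see tissue emerge, I'll prick under mineral oil to help keep the organs in, then leave them in the oil on ice for ten minutes, controls too. The survival gain is uncertain, so I'll compare with and without oil.
3. They're drying out or drowning during that half hour. I'll work in tens on damp filter paper and get each group onto food within five minutes, or straight after any oil hold.
4. Ethanol is getting into the wound. I'll rinse the pin in sterile PBS after wiping.
5. Wounded larvae are struggling on the food. I'll loosen and lightly moisten the surface.

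On Monday I'll run twenty each of the old method, the new method, and unpricked larvae held for the full half hour, checking immediately and at 1, 4 and 24 h. Protruding tissue or heavy bleeding points to the wound or pricking medium, deaths in the handled controls point to holding conditions, and late deaths with spreading blackening suggest gut puncture or infection. I'll count pupae and bodies separately so that missing doesn't become dead.

If survival is still poor, I'll chill them briefly before pricking and try a pulled glass needle. The infection arm waits until I get at least 80 to 85% twice running.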